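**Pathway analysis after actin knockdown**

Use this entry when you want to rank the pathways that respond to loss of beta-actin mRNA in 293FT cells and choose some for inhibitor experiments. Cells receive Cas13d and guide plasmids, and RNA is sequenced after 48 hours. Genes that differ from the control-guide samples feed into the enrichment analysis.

Most people pick the strongest knockdown that leaves rRNA intact. With targets this abundant, DjCas13d can pass that test yet typically changes hundreds of other genes, which could distort your pathway ranking.

1. Begin with hfCas13d, because it changes far fewer while depleting similarly.
2. Trial both enzymes with an identical spacer and untargeted mCherry, because laboratories report differing results.
3. Measure knockdown and mCherry against each enzyme's own control guide, so baseline differences cancel.
4. Use hfCas13d if depletion is sufficient and mCherry suffers no more. Otherwise, sequence both before choosing.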